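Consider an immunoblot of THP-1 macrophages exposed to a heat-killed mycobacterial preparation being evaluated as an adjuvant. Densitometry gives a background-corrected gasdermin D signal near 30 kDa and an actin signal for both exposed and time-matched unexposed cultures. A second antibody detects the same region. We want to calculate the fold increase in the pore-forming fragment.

A gel sorts proteins by mobility, and an antibody reports any fragment bearing its epitope. Similar fragments therefore add together. Write the signal as S = C + U, where C is the canonical pore-forming fragment and U is an unassigned neighbor. Live mycobacteria can produce such a neighbor just below C in THP-1 cells, although evidence is limited and killed material needs its own check.

Using S in place of C inflates the measurement by S/C = 1 + U/C. Equal bands give a twofold error, and if C is zero, the entire signal is a false positive. Another antibody that binds both fragments merely supplies another sum.

We therefore need to locate C independently. Generate it in differentiated THP-1 cells with four hours of 100 ng/mL LPS followed by 30 minutes of 20 µM nigericin. Run this reference alongside the samples on a 12% Bis-Tris gel, resolving differences of 1–2 kDa, and take only the co-migrating band as C.

It follows that fold change = (C/actin in exposed cells)/(C/actin in unexposed cells). When unexposed C is at background, the denominator is unreliable, so report C/actin alone.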